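The brightest marker staining looks like the best lung organoid culture, my young colleague, but it can mislead. Withdrawing growth signals while adding a differentiation drug gives strong markers yet, for unknown reasons, can leave unhealthy clumps that resist separation into live cells. Maximum pressure need not give maximum usable product.

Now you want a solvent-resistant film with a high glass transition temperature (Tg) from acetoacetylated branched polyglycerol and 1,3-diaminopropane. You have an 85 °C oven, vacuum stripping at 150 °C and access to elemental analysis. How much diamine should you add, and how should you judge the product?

You are choosing how hard to drive a conversion, and overdriving can spoil function while a convenient indicator stays reassuring. Flooding with diamine would be your harsh medium, and nitrogen content your marker. You could approve an inferior film.

Here we have a probable explanation. Surplus diaminopropane, anchored at one end, folds onto its own enamine as a six-membered aminal, which crosslinks nothing and stays through stripping. Tg rises to a peak and falls, even with stoichiometric nitrogen. Longer diamines simply plateau.

Weigh out 1.0–1.2 amine groups per acetoacetate, which is 0.5–0.6 mole of diamine per mole. Try several feeds between 1 and 2.5, include a long diamine as control, and choose by Tg and solvent swelling.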